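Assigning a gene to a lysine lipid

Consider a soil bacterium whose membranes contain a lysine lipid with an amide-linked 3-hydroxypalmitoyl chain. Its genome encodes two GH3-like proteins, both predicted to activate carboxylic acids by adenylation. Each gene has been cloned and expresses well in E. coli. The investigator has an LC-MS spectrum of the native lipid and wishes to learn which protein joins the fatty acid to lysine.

Such candidates are best tested first in supplemented lysate. Lipids from intact E. coli may show no product even when the enzyme is active, perhaps because the host holds little free fatty acid. Feeding is unreliable, since imported acids are converted to acyl-CoA.

Test palmitate and 3-hydroxypalmitate in separate reactions. The mature lipid is an uncertain guide to the best assay substrate, and the hydroxy acid alone may give a signal faint enough to overlook.

Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100, resuspend in Tris, and sonicate for 20 minutes. Bring to 200 µL with 100 µL extract (about 1.5 mg/mL protein) and final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP and 10 mM MgCl₂. Include lysine, for which 1 mM is an untested starting point. After 30–60 minutes at 30°C, perform a Bligh–Dyer extraction and seek N-palmitoyl lysine at [M−H]⁻ 383.328.

Genuine product is absent from empty-vector reactions and depends on ATP, magnesium and fatty acid. These conditions derive from one ornithine enzyme, so vary chain length before rejecting a candidate.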